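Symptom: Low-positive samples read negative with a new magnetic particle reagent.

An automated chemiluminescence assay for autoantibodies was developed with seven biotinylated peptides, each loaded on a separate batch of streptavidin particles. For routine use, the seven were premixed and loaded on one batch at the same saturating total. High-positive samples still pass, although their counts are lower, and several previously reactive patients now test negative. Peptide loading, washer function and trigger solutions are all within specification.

Likely cause: The peptides now share a surface. With seven in equal amounts, a given neighbor is identical only about one time in seven. Antibodies that once bound with both arms probably hold by one and are lost during washing. That explanation is unproven, but a mixed surface typically gives less signal than the sample's best peptide alone. Strong responses stay above the cutoff, while modest ones can disappear. Showing that antigen exceeds antibody does not rule this out, and adding more premix will not change the proportions on a saturated particle.

Corrective action:

1. Return to the single-peptide data and rank the peptides by counts and by the number of patients recognizing them. Give little credit for barely positive results.
2. Reload particles with only the strong peptides, from several proteins if possible. For N peptides, use each at the total concentration divided by N. This choice matters most, since strong sets tend to lose a few points of sensitivity and moderate sets can lose twenty or more.
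3. Run the new reagent beside its single-peptide counterparts on the same samples, with identical conjugate and triggers. Include low positives and patients who recognize only one peptide. Subtract each sample's counts on peptide-free particles.
4. Establish a fresh cutoff from negative sera for every formulation. It may be higher than the old one.
5. Divide each sample's mixed counts by its highest single-peptide counts to obtain retention, and summarize low positives separately. Samples are at risk if their best counts fall below the new cutoff divided by typical retention.
6. Restore a moderate peptide only if it recovers more patients than it costs at equal specificity.
7. Verify the final reagent on independent sera against the separate reagents and the best single peptide.

Experience with small mixtures varies between laboratories and comes largely from plates, so make this comparison even for a pair. If losses persist, keep the peptides on separate particles or seek stronger epitopes.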